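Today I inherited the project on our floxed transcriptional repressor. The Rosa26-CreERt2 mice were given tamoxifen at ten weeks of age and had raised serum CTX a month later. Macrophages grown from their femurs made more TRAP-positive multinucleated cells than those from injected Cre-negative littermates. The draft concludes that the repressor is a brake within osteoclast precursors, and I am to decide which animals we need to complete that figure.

My first thought was another injected cohort, but those precursors would again spend a month among mutant stroma and altered circulating signals. Priming during that month could generate every extra osteoclast, even if the repressor does nothing in these cells. Agreement with CTX does not help, because the same environment could drive both.

So I need uninjected mice of both genotypes. Half of each macrophage preparation gets 4-hydroxytamoxifen, initially 300 nM for 72 hours, and half gets vehicle. Once I have checked viability and seen the protein disappear on a blot, I will differentiate them at submaximal and full RANKL, keeping some wells in M-CSF alone. I will score osteoclasts, secreted TRAP and mineral resorption.

The intrinsic effect is the drug-minus-vehicle change with Cre, less that change without Cre. An increase like the original would support the draft. A tight interval around zero would point towards other cells, though the dish may lack a signal the repressor needs. Until I know, I am taking the claim about precursors out.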